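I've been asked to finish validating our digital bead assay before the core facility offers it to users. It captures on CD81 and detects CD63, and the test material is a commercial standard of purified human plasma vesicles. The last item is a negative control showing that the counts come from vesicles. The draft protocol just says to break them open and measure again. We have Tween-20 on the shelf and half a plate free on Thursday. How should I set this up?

What does a count require? Only an object with both markers accessible. It needn't be an intact vesicle, so disruption needn't silence it. In this kind of assay Tween-20 can actually raise the signal, up to roughly threefold at 15%. If I demanded a drop, I could write off real vesicle signal as nonspecific.

Extended sonication can bring the counts near background, though it might do so by damaging epitopes. Both effects rest on limited measurements of one plasma standard, so I'll check our vial.

I'll divide it six ways: untreated, Tween-20 at 1%, 5% and 15%, and cooled sonication for 5 and 20 minutes. Those times are starting points for our sonicator. Equal inputs go into replicate wells, with blanks and calibrators at the same detergent level as their samples.

Wherever counts approach the blank, I'll assay CD81 and CD63 separately, because a drop caused by ruined antigens tells me nothing about vesicles. If either is lost, or nothing lowers the counts, I'll first adjust the sonication or try a stronger detergent. I'll write in only a treatment that removes the paired signal and spares both antigens.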